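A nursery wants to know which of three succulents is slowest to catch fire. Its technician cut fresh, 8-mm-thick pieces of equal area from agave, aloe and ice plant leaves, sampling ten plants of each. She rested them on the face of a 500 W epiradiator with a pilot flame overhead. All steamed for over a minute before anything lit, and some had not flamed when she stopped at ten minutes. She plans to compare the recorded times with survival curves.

Ignition delays arise because tissue must warm, lose water and decompose before it can feed a flame. If a mass w of water must evaporate first, and the sample absorbs net power P, the delay is at least wL/P, where L is about 2,260 J per gram. Each gram therefore costs over four seconds even at the full 500 W, and a small piece receives only a fraction of that power.

A wisp of grass has very little water or tissue to heat. It can light on contact, so it has to be lifted onto mesh before species can be distinguished. The nursery's fleshy pieces all lasted more than a minute, which dwarfs the moment needed to position them. There is no reason to weaken the heating.

The technician should follow her plan. Enter each flame as an event, and censor unlit pieces at 600 seconds. At each ignition time, multiply the estimated unlit fraction by (1 − d/n), where d pieces ignite among n still waiting. Plot these Kaplan–Meier curves with confidence bands and compare them by log-rank test. The result concerns cut leaves, and whole plants may behave differently.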